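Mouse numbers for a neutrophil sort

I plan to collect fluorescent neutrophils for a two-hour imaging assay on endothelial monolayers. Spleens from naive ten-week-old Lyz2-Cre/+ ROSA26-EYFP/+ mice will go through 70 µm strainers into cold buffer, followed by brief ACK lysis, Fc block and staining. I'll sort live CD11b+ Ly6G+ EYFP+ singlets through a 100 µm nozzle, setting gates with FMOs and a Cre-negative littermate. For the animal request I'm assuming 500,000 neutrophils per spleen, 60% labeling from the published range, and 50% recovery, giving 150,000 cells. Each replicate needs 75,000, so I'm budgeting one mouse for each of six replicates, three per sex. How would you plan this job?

The arithmetic holds: 500,000 neutrophils at 60% labeling and 50% recovery gives 150,000, twice the requirement. What matters is whether those inputs suit a naive spleen, since mouse neutrophil preparations usually start from marrow, where the cells are far more abundant.

As a rough estimate, an adult spleen contains 50 to 100 million leukocytes, of which 1 to 2% are neutrophils, so the assumed count already sits at the low end. Their rarity lengthens the sort, but one spleen should take roughly one to three hours through a 100 µm nozzle, which is tolerable for chilled cells. Neutrophils are also released by mechanical dissociation, so omitting enzymatic digestion should cost little.

Incomplete recombination is plausible in short-lived cells carrying one Cre allele, but the budget allows for it. Even 40% labeling with 40% recovery would yield 80,000 cells. Lyz2-Cre also labels monocytes and macrophages, which would matter if EYFP alone defined the population. Here, Ly6G excludes them, while the Cre-negative littermate separates modest EYFP fluorescence from autofluorescence.

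The remaining concern is function. Lysis and sorting can prime neutrophils, but brief ACK exposure, cold buffer and a wide nozzle limit that risk, and two hours is within their useful life after isolation. Bound Ly6G antibody could influence adhesion, and splenic cells may not behave exactly like circulating ones. However, every replicate shares the same source and staining, and the stated aim does not require untouched blood cells. Switching to marrow would add unneeded yield along with more immature neutrophils.

None of these risks appears large enough to justify more animals or a different preparation. Go ahead as planned with six mice, three per sex and one per replicate. It is very likely that each spleen will supply enough cells.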